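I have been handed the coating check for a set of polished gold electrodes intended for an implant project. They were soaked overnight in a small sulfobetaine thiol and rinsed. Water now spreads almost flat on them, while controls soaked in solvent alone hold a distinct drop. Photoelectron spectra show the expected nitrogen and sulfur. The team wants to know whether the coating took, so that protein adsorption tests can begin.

Most people would start by reading the lower contact angle, backed by the spectra, as successful coating. I think that is correct here.

I would hesitate if we had polymerized a zwitterionic brush from a hydrogel. Unrestricted chains can build a rough layer micrometres deep, which wets beautifully and yet worsens fibrosis. That job calls for sacrificial initiator to keep the chains near ten units.

Our reagent, however, is a small thiol. It binds gold as a layer about one molecule deep, and there is no polymerization to generate micrometre relief. I have no chain length to control.

I will therefore finish the ordinary check. I will place equal drops at several positions on each electrode, read them after the same delay, and compare them with the solvent controls. Electrodes that wet uniformly will be rinsed and passed on for protein testing, and any patchy ones will be cleaned and recoated. My report will say that the coating took. Tissue response will need its own assessment later.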